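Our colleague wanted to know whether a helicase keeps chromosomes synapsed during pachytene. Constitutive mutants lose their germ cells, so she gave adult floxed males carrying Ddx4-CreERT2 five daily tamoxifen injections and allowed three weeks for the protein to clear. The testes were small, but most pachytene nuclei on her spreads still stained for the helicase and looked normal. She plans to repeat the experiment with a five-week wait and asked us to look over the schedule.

She should collect much sooner. Spermatocytes can lose a protein within days without dividing. If they then die and their deficient precursors arrest, the tubules are left with cells that escaped deletion. Small testes containing stained, healthy pachytene cells fit that explanation, and two more weeks would not help.

We recommend sampling 0, 2, 4, 6 and 8 days after the last injection, alongside tamoxifen-treated controls. She needs sections, because spreads cannot show how many cells have gone. She should stage tubules with peanut agglutinin, count mid-to-late pachytene cells per cross-section using SYCP3 and H1t, and co-stain for the helicase. Multiplying the count by the negative fraction gives her usable yield.

The day to choose is the first on which most target cells are negative and counts remain close to control values. Day 2 is a fair guess, although it rests on limited evidence. If pachytene counts and negative fractions fall together while zygotene cells stay negative, selection is likely. She should also confirm depletion in every mouse scored for synapsis.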